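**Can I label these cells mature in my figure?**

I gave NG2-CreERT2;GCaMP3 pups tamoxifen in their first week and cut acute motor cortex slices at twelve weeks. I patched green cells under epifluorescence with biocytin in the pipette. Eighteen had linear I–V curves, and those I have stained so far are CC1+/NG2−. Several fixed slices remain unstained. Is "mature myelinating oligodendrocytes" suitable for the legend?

**Best answer**

Your sample arose from whichever cells were bright enough to aim at. In this line, GCaMP3 fades as oligodendrocytes mature, so myelinating cells tend to be overlooked even three months after tamoxifen. Differentiating cells are already linear and CC1+/NG2−, and they are probably what you patched.

Write "differentiating (putatively premyelinating) oligodendrocytes, selected by live fluorescence" unless you can show sheaths.

To look for them, stain your remaining slices for biocytin and myelin basic protein (MBP), using 1% Triton and four nights in primary antibody. Examine confocal planes about 0.3 µm apart, since projections can superimpose unrelated myelin on your fill. A process continuous with an MBP+ sheath makes that cell myelinating. Ramified, MBP-negative branches indicate a premyelinating cell, provided nearby myelin stained at the same depth.

The fading has only been described qualitatively, so check it with anti-GFP in fixed sections. If myelinating cells appear only after amplification, that supports the idea that you were missing them at the rig.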